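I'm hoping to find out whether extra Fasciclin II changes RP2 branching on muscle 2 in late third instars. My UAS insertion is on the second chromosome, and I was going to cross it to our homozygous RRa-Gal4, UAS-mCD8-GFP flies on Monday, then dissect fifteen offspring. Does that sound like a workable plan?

Your larvae will probably need a second driver copy. With one driver-GFP chromosome (D), third instars typically show only aCC on muscle 1, whereas two add RP2 on muscles 2, 9 and 10. Monday's cross could therefore give a false negative.

Use double balancers to build UAS-Fas2/UAS-Fas2; D/D, cross it to D/D, and compare the offspring with D/D controls. This pattern has not held in every lab, so stain a few for GFP and HRP first, and confirm extra Fasciclin II in RP2 before measuring branches.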